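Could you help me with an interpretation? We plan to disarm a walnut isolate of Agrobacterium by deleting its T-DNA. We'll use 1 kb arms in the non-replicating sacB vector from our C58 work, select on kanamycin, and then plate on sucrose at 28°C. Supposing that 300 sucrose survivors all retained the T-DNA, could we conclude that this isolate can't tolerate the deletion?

Your inference rests on an early step that you never observe, in a host where it is untested. A donor that can't replicate must recombine before it disappears, and later selection can only sort what that step supplies. For unknown reasons, exchange that works in one Agrobacterium strain can give no crossovers in another.

Your kanamycin colonies could simply be natively resistant, so you might call a deletion harmful when no cell ever had it. Plate untransformed cells, and test supposed integrants by junction PCR.

If there are no true integrants, neither more screening nor more sucrose will help. Use a replicating pVS1 donor without T-DNA borders, which should give recombination more opportunities. Put spectinomycin resistance and sfGFP between the arms, flanked by directly repeated FRT sites, and put sacB and eforRed on the backbone. Grow about eight transformants separately overnight without antibiotics, then plate on M9 with spectinomycin and 10% sucrose. Pick green colonies lacking red, confirm replacement with primers outside both arms, and remove the cassette with Flp.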